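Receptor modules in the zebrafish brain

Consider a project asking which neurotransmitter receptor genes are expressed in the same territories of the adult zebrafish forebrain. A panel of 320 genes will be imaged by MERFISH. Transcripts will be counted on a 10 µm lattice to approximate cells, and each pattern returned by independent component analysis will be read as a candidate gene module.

The cell-sized lattice deserves attention, because a module requires several genes. In mouse brain with similar panels, 10 µm spacing can produce far more one-gene components than 40 µm spacing. Whether zebrafish tissue does likewise needs testing. Decompose and cluster one section at 10, 20 and 40 µm with other settings fixed, defining membership by an absolute loading z-score of at least 3. Check that familiar cell types retain several coherent markers and that clusters are intelligible. Read the receptor modules from a width that passes both checks, taking the finest if small territories matter.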